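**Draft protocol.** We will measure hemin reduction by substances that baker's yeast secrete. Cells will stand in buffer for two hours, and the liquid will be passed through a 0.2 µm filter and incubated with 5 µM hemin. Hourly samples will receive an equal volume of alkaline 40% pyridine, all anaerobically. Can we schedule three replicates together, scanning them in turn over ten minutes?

**Comments.** Replicates will spend unequal times in a harsh reagent. Where cells are present, injury can accumulate and be read as biology, much as yeast killed by pheromone plus sorbitol seem to have switched off one signalling response. Applied directly to yeast, 40% pyridine drives the ferrous signal upward, probably by releasing internal reductants, so later samples would look more active.

That requires cells in the tube, and the filter removes them before any pyridine arrives. The standard reagent and the proposed schedule are suitable.

1. Collect three replicates at each hour.
2. Mix each with the reagent as drafted, and seal the cuvettes anaerobically.
3. Read them in turn at 557 nm, then add dithionite and read again.
4. Plot percent reduced against incubation time.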